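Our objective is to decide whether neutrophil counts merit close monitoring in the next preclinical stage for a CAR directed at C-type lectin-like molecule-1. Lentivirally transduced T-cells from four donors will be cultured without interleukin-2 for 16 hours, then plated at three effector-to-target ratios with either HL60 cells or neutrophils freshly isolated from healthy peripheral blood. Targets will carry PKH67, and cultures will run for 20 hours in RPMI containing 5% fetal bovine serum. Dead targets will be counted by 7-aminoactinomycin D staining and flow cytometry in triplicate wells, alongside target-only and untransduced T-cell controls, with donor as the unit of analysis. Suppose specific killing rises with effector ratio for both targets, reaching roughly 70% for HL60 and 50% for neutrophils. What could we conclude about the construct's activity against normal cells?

Mature neutrophils express C-type lectin-like molecule-1, so direct killing is biologically expected. The main question is whether handling could imitate it.

Isolation, PKH67 diluent, washing and plastic can activate or injure neutrophils, and many become apoptotic during 20 hours in 5% serum. However, both controls share those stresses, and the untransduced wells also cover crowding and alloreactivity. Background death would have to leave few viable targets to undermine a graded 50% specific effect, which the raw control values would reveal. Interleukin-2 withdrawal should reduce nonspecific killing.

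PKH67 can transfer to effectors, while 7-aminoactinomycin D misses early apoptotic and disintegrated cells. These effects can shift the percentages but are unlikely to create the whole response.

Neutrophils might also suppress T-cells, and T-cell cytokines can alter neutrophil survival. This weakens any comparison of 50% with 70%, but suppression would understate toxicity, and bystander death is a less likely explanation than recognition of an antigen the cells carry.

The construct therefore kills normal neutrophils substantially in vitro, most probably on target, and neutrophil counts merit close monitoring in a model whose neutrophils bear the recognised antigen. The gap from HL60 does not establish a therapeutic window.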